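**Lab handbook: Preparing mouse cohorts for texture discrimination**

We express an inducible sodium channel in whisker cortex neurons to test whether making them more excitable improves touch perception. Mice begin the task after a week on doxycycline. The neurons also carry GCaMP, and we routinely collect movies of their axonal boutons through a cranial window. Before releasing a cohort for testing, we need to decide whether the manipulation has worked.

1. Patch somata in spare mice after the same week of induction. Bouton movies are insufficient, because calcium in axons and dendrites can normalise while firing stays almost absent.
2. Count narrow spikes at each injected current, leaving out plateaus. Release the cohort only if counts exceed those of doxycycline-treated controls lacking the channel, since that demonstrates excitation.
3. When patching is impractical, average ΔF/F across all cell bodies, responsive or otherwise, because somata can reveal suppression that boutons hide.
4. Check every construct. This precaution comes from NaChBac in fly Kenyon cells, and cortex may differ.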